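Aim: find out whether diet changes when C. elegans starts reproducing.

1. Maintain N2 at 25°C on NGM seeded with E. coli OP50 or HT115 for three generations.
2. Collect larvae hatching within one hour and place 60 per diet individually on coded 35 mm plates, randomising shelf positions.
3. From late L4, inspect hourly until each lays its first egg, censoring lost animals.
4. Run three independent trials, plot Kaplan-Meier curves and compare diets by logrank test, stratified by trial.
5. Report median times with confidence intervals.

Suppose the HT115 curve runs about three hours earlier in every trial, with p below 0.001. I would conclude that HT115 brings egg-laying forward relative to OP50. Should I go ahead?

A larva in this experiment hatches within a known hour, is moved once, and then feeds alone on the diet its recent ancestors ate. Starvation during synchronisation could shift its developmental clock, but this brief collection involves no bleaching or prolonged arrest. The hatching window adds up to an hour of scatter, which is unlikely to produce a three-hour lead in the same direction every time. One worm will not exhaust a lawn before its first egg.

From late L4, each inspection brings light, vibration and perhaps a few minutes of cooling below 25°C. Cooling slows development, and disturbance can briefly suppress laying. However, both diets follow the same schedule on coded plates in randomised positions. Slower animals receive a few extra inspections, but only because they are already late, so handling might slightly stretch a gap without plausibly creating it. Hourly scoring is also fine enough to resolve this difference.

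The lawns could differ in thickness, making a first egg easier to overlook on one diet. Yet eggs are generally visible on both strains, and more soon follow the first, so a consistent three-hour detection delay is improbable. Censoring could mislead if many slow animals left one lawn, but nothing described suggests heavy or unequal losses, and well-fed hermaphrodites usually stay near food.

Finally, an earlier first egg could reflect faster larval growth, earlier ovulation or shorter retention in the uterus, and parental diet could contribute. These are all routes by which the food could advance laying. The conclusion does not choose among them, and the event scored is the event claimed.

None of these risks is likely to overturn the result, so go ahead as planned. It would support, with good confidence, the conclusion that HT115 brings egg-laying forward by about three hours relative to OP50 in N2 maintained on these diets at 25°C.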